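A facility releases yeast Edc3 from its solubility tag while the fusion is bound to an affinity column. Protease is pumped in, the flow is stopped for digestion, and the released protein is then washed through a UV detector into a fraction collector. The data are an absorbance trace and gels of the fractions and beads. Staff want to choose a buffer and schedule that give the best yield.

Put arginine in the digestion and wash buffers, and keep digestion short. Collected protein equals protein released minus protein retained, and droplets can lodge among the beads. Edc3 condenses below 1 µM, so released protein easily exceeds its solubility. Salt and glycerol leave these condensates intact, whereas arginine dissolves them, with more required after a day than after an hour. Screen 0 to 750 mM pH-adjusted arginine on small resin portions, confirming cleavage and tag retention. Column yields are unproven, so choose by gel the lowest concentration leaving almost no cleaved protein behind.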